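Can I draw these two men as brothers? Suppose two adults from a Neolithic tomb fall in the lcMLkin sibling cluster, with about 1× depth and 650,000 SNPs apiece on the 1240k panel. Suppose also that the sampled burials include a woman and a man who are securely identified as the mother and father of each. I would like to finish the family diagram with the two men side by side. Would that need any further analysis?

No, it would not. At this data quality, lcMLkin does sometimes group a parent and child with siblings, so a call resting only on k0, the fraction of the genome unshared by descent, deserves a look at sharing along the chromosomes, for example with ancIBD. Your call has other support. Both men are securely linked to the same mother and father, which fixes their generation and leaves no room for one to be the other's father. Accept the result and draw them as brothers beneath that couple.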